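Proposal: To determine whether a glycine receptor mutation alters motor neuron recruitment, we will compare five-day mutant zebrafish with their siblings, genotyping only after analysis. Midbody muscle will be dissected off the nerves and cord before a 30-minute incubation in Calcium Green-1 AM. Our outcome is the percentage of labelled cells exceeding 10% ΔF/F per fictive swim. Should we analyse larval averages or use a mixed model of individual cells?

Review: Observer bias would ordinarily be my first concern, but genotyping after analysis keeps the scoring blind. What concerns me is that a barrier is being removed just before the step that defines the study population. If one class of cell extends beyond a barrier, a label applied outside can single it out. Take the barrier away, and bystanders become accessible while the extensions themselves may be torn.

Here the extensions are motor axons, the probable path of dye entry, and the bystanders are spinal interneurons. How much either risk matters has not been measured. However, altered glycine signalling could affect interneurons as well, so a difference between genotypes might be assigned to the wrong cells, or a real motor neuron effect diluted. Neither statistical model can recover cell identity.

The muscle dissection is unnecessary and should be dropped. Skin both sides of the midbody under 0.02% tricaine, incubate the intact muscle in 50 µg/mL dye for a full 60 minutes away from light, and wash thoroughly. In normal larvae this labels most local motor neurons, with roughly 5% of labelled cells being something else. Because that figure comes from limited work with a stand-in dye, and may not hold in mutants, check both genotypes by loading Rhod-2 AM in a motor neuron GFP background. Count the GFP cells with dye and the dyed cells without GFP. If the genotypes load alike, compare one average per larva, with every animal prepared by skinning alone.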